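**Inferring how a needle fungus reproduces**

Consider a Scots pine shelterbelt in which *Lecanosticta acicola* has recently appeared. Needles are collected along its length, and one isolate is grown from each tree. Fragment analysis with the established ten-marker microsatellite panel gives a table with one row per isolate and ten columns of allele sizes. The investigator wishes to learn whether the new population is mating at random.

These ten columns represent no more than eight independent loci, because the reference assembly places MD11 within MD1 and shows MD6 sharing 66 nucleotides with MD10. Treating them as independent mistakes physical linkage for evidence of clonality. By calculation, two fully redundant pairs add about 0.04 to the standardized index of association, r̄d, and clone correction leaves this bias in place.

Use either MD1 or MD11, either MD6 or MD10, and the other six. Assign genotypes afresh, clone-correct, and test r̄d with 999 permutations. Then exchange the pair members to check that the conclusion stands.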